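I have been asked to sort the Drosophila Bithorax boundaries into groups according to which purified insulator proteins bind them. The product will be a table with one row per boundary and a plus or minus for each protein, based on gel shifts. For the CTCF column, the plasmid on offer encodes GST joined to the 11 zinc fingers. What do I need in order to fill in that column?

The minus signs will define my groups as much as the plus signs, so I need a reagent whose failures mean something. This plasmid won't provide one. Weight for weight, full-length GST-CTCF detects Bithorax sites that the isolated fingers leave unshifted. I could create a whole class of supposedly CTCF-free boundaries through my choice of construct. Seeing the fingers work at one boundary would tell me little about a blank at the next.

I therefore need the entire protein, expressed in bacteria, at an initial 0.2 μg per reaction. Every gel gets an established CTCF site, an unrelated fragment and a lane with GST by itself. If only the first of these shifts, I can enter a plus for each shifted candidate and a minus, meaning no binding under my conditions, for the rest. Any inherited minus obtained with the fingers becomes a question mark until I repeat it.

Grouping boundaries by what occupies them in cells would take ChIP. I'll head this column "CTCF binding in vitro" and fill it using the full-length fusion.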